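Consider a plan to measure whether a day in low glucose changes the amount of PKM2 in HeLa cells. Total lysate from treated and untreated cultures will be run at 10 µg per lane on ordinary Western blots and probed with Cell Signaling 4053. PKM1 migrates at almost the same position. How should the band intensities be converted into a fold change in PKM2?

Most people would first divide each band by its lane's loading signal and then compare treated with untreated. Following the signal back to its sources shows that this is right here.

1. An antibody signal comes from everything the antibody detects at that position. Assume that the contributions add and that detection is linear. After background subtraction, S = L × (a × M2 + b × M1), where L is the protein loaded, M2 and M1 are the isoform amounts per unit protein, and a and b are their responses in this assay.

2. Reading S as PKM2 requires the term b × M1 to be negligible. The responses belong to the assay as well as to the antibody, so this must be judged for each use.

3. The requirement fails in immunoprecipitation, which uses roughly 50 to 100 times more lysate and different binding conditions. There, 4053 brings down PKM1 and IP3 receptors from HeLa CHAPS lysates even without PKM2, and IgG does not reveal it. Assigning a partner then requires probing for PKM1 and repeating the pulldown in PKM2-knockout lysate.

4. This plan uses only ordinary blots of total lysate. Under those conditions the antibody distinguishes the isoforms, and PKM1 gives no detectable signal. The expression reduces to S = L × a × M2, regardless of where PKM1 migrates.

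5. Stain for total protein to obtain a lane signal T, assumed proportional to L. Use the customary dilution series to keep S and T in their linear ranges. Then S/T is proportional to M2.

6. Run both conditions on one membrane so that the proportionality constant cancels. The fold change is (S/T for treated) ÷ (S/T for untreated).

No knockout pulldown is needed. Calculate this ratio across independent cultures and report it as the change in PKM2.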